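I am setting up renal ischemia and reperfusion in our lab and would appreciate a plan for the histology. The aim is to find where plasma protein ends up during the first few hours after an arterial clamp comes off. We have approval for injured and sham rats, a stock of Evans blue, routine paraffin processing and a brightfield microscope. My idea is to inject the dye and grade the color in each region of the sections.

Add an anti-albumin antibody to your supplies, because it will provide the map. On thin paraffin slides, protein-filled tubules can look colorless although the intact organ was navy. Why this happens is untested and the evidence is slim, so inspect matched slides from your first animals.

Give both groups the dye, timing it about five minutes before clamp release. At collection, weigh, split and photograph each kidney. Blue parenchyma and increased relative weight tell you that leak occurred.

To learn where it occurred, perform immunoperoxidase staining for albumin. Start the primary at 1:1000 overnight at 4 °C, and adjust until shams show just faint vessels and small tubular droplets. Quench tissue peroxidase and include injured no-primary and substrate-only slides to expose false signal from blood. In each region, divide tubules with brown lumens or diffuse brown cytoplasm by all tubules counted, and multiply by 100. Droplets alone do not qualify. Be sure to sample the corticomedullary boundary.

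Leave the next section unstained. Its blue red cells show where blood entered once the clamp was off.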